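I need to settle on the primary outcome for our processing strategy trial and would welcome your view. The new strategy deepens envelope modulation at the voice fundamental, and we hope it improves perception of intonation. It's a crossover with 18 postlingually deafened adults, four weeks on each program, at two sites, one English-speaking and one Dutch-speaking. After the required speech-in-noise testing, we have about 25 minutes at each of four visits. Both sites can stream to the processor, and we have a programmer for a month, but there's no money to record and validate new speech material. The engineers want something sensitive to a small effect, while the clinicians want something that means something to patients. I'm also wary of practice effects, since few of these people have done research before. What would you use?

I'd use an adaptive threshold for identifying rising versus falling intonation, imposed on existing speech tokens. It targets the cue you are enhancing, and patients will recognise it as hearing asking versus telling.

Take a few syllables that work in both languages, such as /ma/, and resynthesise their contours in Praat, with rises and falls covering the same range. Stream identical stimuli at both sites. Centre the voice near 120 Hz, where envelope pitch is useful, roving by about two semitones and 3 dB to make other cues less reliable. Use a two-down, one-up track starting at 12 semitones, ending after ten reversals and averaging the last six. Five minutes of practice and three tracks should fit.

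Despite roving, listeners tend to call high sounds "rising", which can distort a track. In piloting, plot accuracy against centre pitch for each direction. If the slopes are strongly opposed, play a reference, then its copy and the reversed contour in random order, and ask which differed. This largely avoids the bias, but no longer shows that patients can name the direction.

For practice effects, counterbalance order within site, train thoroughly at the first visit and repeat the warm-up every time. Compare log thresholds at the end of each program, with period and site in the model. Eighteen people give 80% power for about 0.7 standard deviations of the paired differences, so check repeatability in a few implant users first.

If several pilot listeners cannot manage the largest glides, use percent correct at fixed, large extents instead. Question versus statement sentences would be better if both sites already had comparable validated tests, though duration and loudness cues can dilute the effect. For the clinicians, add a short rating of everyday intonation, completed at home, as a secondary outcome.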